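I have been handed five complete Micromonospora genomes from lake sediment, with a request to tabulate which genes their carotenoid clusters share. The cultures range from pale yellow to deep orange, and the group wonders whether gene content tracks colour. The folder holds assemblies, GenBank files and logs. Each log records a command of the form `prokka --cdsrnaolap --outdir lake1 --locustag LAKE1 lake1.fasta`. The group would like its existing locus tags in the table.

My first decision is whether these GenBank files are fit to go into antiSMASH. They would be risky if Prokka had run with its defaults, because it then drops coding sequences that overlap predicted RNAs, including weak tRNA calls on the opposite strand. antiSMASH takes an annotated record's genes as given, so a conserved enzyme can appear to be lost. In that situation I would start from the unannotated DNA.

Here, all five commands include `--cdsrnaolap`, which allows coding sequences and RNAs to overlap. The filter was off for every genome in the comparison, and no outside annotations are involved. I can use the files as supplied, which also keeps the group's tags.

1. I will run `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir lake1_clusters lake1.gbk`, followed by the equivalent for the other four.

2. I will pick out the carotenoid cluster among each genome's terpene regions, guided by its phytoene synthase and desaturase genes and any KnownClusterBlast matches. I will look a little beyond the region boundaries too, since they are approximate.

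3. I will match proteins across strains by similarity and neighbourhood, giving each set of counterparts a row and entering the locus tags directly.

4. Wherever a strain lacks an entry, I will search its assembly with tblastn, using another strain's protein, and examine the expected location. This is my ordinary check for frameshifts, missed calls and genes that lie elsewhere.

5. I will record each gene as present, disrupted or absent, noting any disagreement between the search and the annotation. With complete genomes, I should have no cells left unresolved by a contig ending.

Then I will set the table beside the culture colours. Any association will be a lead for the bench, since an intact gene does not guarantee a working enzyme.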